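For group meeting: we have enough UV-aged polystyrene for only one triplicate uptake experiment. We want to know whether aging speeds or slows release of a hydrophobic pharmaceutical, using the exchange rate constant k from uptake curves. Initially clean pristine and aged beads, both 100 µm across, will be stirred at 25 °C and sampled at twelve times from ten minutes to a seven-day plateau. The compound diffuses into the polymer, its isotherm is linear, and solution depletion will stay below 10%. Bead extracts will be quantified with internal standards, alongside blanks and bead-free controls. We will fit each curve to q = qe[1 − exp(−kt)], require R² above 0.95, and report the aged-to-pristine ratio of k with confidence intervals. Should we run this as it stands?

I need uptake to tell me about release, the measurements to reflect what is in the beads, and k to mean the same thing for both materials.

With a linear isotherm and a nearly constant bath, reversible release from equilibrated beads into clean solution should mirror fractional uptake. The plateau supplies the normalisation, and extracts, internal standards and controls cover the measurement. I am comfortable that far.

The single rate constant is what I am taking on trust. One exponential describes a well-mixed bead behind a surface resistance, but this compound diffuses into the polymer. Diffusion into a sphere starts as the square root of time and becomes exponential only later. Half uptake comes at about 0.03 r²/D and 90% at about 0.18 r²/D, implying k values of roughly 23 and 13 times D/r². The fitted k therefore depends on which part of the curve my samples emphasise. An R² above 0.95 will not protect me, because a systematically wrong curve can still explain most of the variance.

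Could that bias cancel in the ratio? The radii match, so it would largely cancel if both curves had the same shape and were sampled at comparable stages. But fixed times catch faster and slower beads at different stages, and nothing establishes a common shape. UV aging tends to act most strongly near the surface, so I could have an oxidised or cracked shell around a little-changed core. A shell that fills quickly could raise the fitted k while the tail stays unchanged or slows. I might then report faster release, with a tight confidence interval, when that is true only of the first fraction.

Does this threaten our only batch? Twelve times from ten minutes to a plateau should capture the shape, so the weakness lies in the analysis and costs no extra beads to fix.

I would run the experiment, but drop the k ratio and R² threshold as the deciding test. I will compare times to 50% and 90% of plateau, with uncertainty from the triplicates, and claim an overall speeding or slowing only if they agree. I will also fit spherical diffusion, quoting an effective diffusivity ratio only if the residuals support that model for both materials.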